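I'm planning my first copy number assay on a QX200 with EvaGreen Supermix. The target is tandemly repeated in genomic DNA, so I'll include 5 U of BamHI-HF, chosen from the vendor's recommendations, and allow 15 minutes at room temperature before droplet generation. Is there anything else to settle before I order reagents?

Yes, reconsider the enzyme. Despite the recommendation, BamHI-HF leaves DNA mostly uncut under those conditions. Joined repeats share a droplet, so you would probably undercount. ScaI-HF does cut there, using 5.5 U per 22 µL.

Make a 22 µL mock reaction containing 1× supermix, enzyme and about 140 ng of DNA. After 15 minutes at room temperature, run it on agarose beside untreated DNA and a digest in the enzyme's own buffer. Both digests should smear. If ScaI sites separate your repeats and miss your amplicons, order ScaI-HF and run that gel first.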